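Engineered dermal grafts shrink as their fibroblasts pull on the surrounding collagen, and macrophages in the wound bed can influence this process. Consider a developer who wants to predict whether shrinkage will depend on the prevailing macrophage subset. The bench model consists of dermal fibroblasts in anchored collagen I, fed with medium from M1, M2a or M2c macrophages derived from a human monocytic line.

The most important choice is when to collect the medium. It is customary to wash out the polarising agents first, but this can hide subset differences. With at least one line, in 10% serum, medium from the first day of polarisation gives low compaction for M1, intermediate for M2a and high for M2c. Medium from the following day gives no clear separation. Early medium has its own difficulty, since the LPS and IFN-γ carried over in it affect compaction directly. The procedure must address both problems.

First, harvest at 24 hours, wash, refeed and harvest again at 48 hours. Bring all groups to the same serum content, because serum promotes compaction.

Second, prepare controls by incubating each subset's agents for 24 hours in medium without cells.

Third, measure compaction after 72 hours in both harvests, the controls and plain medium. Adopt the late harvest if it discriminates between subsets. Continue to reconstruction when only the early harvest does and the controls do not reproduce its effect.

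Fourth, assay three early batches and combine each subset's factors at their average concentrations, without agents. An example for M1 follows.

| Factor | ng/mL |
|---|---|
| TNF-α | 10.052 |
| IL-1β | 0.842 |
| IL-12 | 0.006 |
| IL-8 | 13.637 |
| IL-18 | 0.339 |
| MCP-1 | 89.730 |
| TGF-β | 9.999 |

At 2.5% serum, this yields less compaction than M2 cocktails. Whether it outperforms late medium at the same serum level remains open, so run them together. Such cocktails leave out IL-6, lipids, vesicles and unassayed proteins, and M2a may remain indistinguishable from M2c.

Fifth, supplement part of each cocktail with its agents. M1 takes 100 ng/mL LPS and 20 ng/mL IFN-γ, M2a takes 20 ng/mL each of IL-4 and IL-13, and M2c takes 50 ng/mL IL-10. This is reported to approximate early medium, but a match is supportive only if agents alone do worse.

For the graft, compare both harvests before deciding whether one shrinkage allowance can serve for all three subsets.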